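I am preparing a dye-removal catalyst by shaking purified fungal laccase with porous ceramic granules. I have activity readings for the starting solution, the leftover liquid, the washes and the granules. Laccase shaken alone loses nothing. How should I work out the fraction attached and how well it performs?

Measure protein too. Shaking with granules can inactivate dissolved laccase, which your control cannot detect. Counting that loss as attachment could roughly double your yield and halve your effectiveness.

Subtract the protein in the leftover liquid and washes from the protein offered to get bound protein, after excluding precipitation. Yield is bound protein over offered protein. Effectiveness is granule activity/(bound protein × starting U/mg).

The error's size is uncertain for ceramics, so compare the liquid's U/mg before and after loading. A fall beyond replicate scatter signals inactivation.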